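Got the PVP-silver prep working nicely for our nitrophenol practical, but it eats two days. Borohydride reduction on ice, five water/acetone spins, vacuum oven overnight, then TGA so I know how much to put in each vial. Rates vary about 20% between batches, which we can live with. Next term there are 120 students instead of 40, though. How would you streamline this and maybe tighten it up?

I'd make one batch for the whole class, keep it as a liquid stock, and drop the spins, oven and TGA. Excess borohydride reduces essentially all the silver, so if you discard nothing, the silver nitrate you weighed gives the concentration. The leftover nitrate and borate should matter little, since students add a large excess of borohydride anyway.

This may tighten the rates too. Acetone brings down sodium borate, which TGA counts as silver, and drying can leave aggregates, so both can add batch variation.

Keep your current concentrations, cooling and addition time, with vigorous stirring. If the volume gets awkward, make several normal batches and pool them. Leave the sol loosely covered overnight while the remaining borohydride decomposes and hydrogen escapes, then make up to a known volume. For scale, 17 mg of silver nitrate in a final 100 mL gives 1.0 mM silver, enough for 1,000 runs at 100 µL each. Hands-on time should be an hour or two.

Before term, compare a small unwashed batch with your present material at the same nominal silver dose. Extra free PVP may slow the reaction or lengthen the induction period, so adjust the dispensed volume until the yellow fades in about five to ten minutes. If it stays sluggish, use less PVP or fall back on a single acetone spin, redispersing the wet pellet and setting the dose by rate. Refrigerate the stock in amber glass, and check the rate and plasmon peak each teaching week.

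With everyone sharing one catalyst, most remaining scatter will come from borohydride age, temperature and mixing. Make the borohydride fresh each session and keep it on ice in a vented container, with the other solutions at room temperature. Have students add the catalyst last and fit only the data after the induction period.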